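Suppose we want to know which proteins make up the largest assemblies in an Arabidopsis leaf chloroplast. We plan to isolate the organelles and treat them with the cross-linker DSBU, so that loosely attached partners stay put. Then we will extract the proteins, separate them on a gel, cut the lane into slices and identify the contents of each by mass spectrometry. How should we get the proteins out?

You would normally choose digitonin, but it recovers less protein as the DSBU dose rises. At 5 mM, expect a lane without visible bands. Adding DSBU after solubilization causes no such loss.

Since we are cross-linking first, use 1 mM DSBU for 2 hours, then 1% SDS for 20 minutes, both at room temperature. Yes, that is the detergent you were taught to avoid. Run a large-pore gel without Coomassie, with 0.1% SDS in the cathode buffer, and judge it by mass spectrometry. SDS yields more protein and cross-links at an apparent 2–9 MDa than mild detergents, although that ranking still needs replication. It may also just slow ordinary complexes, which you can check by running cleared mild extracts alongside with SDS added.

Why does digitonin fall short? The cause is unknown. One guess is that cross-links fasten the crowded thylakoids together against mild detergents, while SDS releases pieces that the covalent links hold intact. Whatever the cause, choose 1 mM DSBU and 1% SDS here, and call your masses apparent.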